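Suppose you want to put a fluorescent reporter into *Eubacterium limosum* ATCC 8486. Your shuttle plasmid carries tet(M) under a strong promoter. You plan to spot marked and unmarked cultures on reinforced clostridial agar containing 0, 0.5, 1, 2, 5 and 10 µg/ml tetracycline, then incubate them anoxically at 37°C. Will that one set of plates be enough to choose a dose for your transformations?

Yes, it should be. Think about when a single antibiotic gives a misleading verdict. It happens when the drug fails to separate marked from unmarked cells and we blame the gene. In this very species, ampR can look useless on ampicillin agar, although it selects on carbenicillin at about 15–25 µg/ml. With that gene, you would pour plates of both drugs on the first day.

Now look at what our plasmid carries. The gene is tet(M), which does confer tetracycline resistance on agar in *E. limosum*, separating the strains at roughly 0.5–5 µg/ml. Your series puts four doses in that range. Do read the letter in the brackets, because tet(L) and tet(W) fail on agar under the same promoter. With tet(M), though, a second drug has nothing to rescue.

So run the plates as planned, and pick a dose that stops the unmarked culture while the marked one grows well. Confirm it with equally diluted marked and empty-vector cells, include a no-DNA plate when you transform, and check colonies by PCR. Go ahead with tetracycline alone.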